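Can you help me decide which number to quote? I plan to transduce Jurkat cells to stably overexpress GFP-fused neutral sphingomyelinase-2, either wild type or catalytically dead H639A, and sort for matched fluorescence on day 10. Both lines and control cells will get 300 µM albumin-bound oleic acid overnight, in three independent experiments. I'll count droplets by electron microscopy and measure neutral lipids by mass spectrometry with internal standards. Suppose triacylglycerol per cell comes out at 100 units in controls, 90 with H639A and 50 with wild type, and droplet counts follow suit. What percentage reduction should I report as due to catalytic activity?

Let's put up the three numbers and see what each comparison changes. Going from 100 in controls to 50 with wild type, we add transduction, sorting, GFP, extra membrane protein and catalytic activity all together. Going from 100 to 90 with H639A, we add everything except the activity. The comparison that isolates catalysis is therefore 90 against 50.

We should ask whether the mutant is a fair baseline, since a dead enzyme could interfere with the endogenous one. If activity lowers triacylglycerol, that interference would push the mutant's value up and exaggerate our difference. But H639A sits slightly below the controls, so a large effect would have to be hidden by a similarly large noncatalytic effect in the opposite direction. Nothing here suggests that, and even a true baseline of 80 would leave a reduction of about 38%.

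We could also worry that the lines carry different amounts of protein. Because GFP is fused to the enzyme, matching fluorescence matches abundance reasonably well. The mutant's whole effect is only 10 units, so modest drift after sorting could hardly explain a 40-unit gap. Mass spectrometry gives us the amount stored, and the droplet counts support the same reading.

So we calculate (90 − 50)/90 and report about a 44% reduction in triacylglycerol per cell attributable to the overexpressed enzyme's catalytic activity, relative to expression-matched H639A under oleate loading. We can give the total 50% reduction against controls alongside it. The same catalytic gap is 40 percentage points on the control scale, but 44% versus H639A is the number to quote.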